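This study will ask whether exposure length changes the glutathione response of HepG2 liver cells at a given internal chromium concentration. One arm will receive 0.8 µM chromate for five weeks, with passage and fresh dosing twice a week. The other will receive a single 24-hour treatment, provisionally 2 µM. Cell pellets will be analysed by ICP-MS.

The 2 µM dose will be replaced by one chosen from a pilot, since longer exposure does not guarantee more internal chromium. In passaged A549 cells, weeks at 1 µM leave roughly a third of the one-day concentration. Dilution by cell division might account for this, as might the interval between feeding and harvest. If HepG2 cells behave similarly, a raised acute dose would push the arms further apart.

The pilot will run for two weeks at 0.8 µM, with weekly harvests, untreated controls and a 24-hour exposure at the same dose. Concentration will be calculated as pellet chromium / (cell count × mean cell volume).

If the chronic concentration is lower, we will multiply 0.8 µM by the chronic-to-acute ratio. That calculation presumes proportional uptake, so we will test the resulting dose and several on either side in comparable cultures. Otherwise, the series will run upward from 0.8 µM. The glutathione comparison will use the acute dose interpolated to the measured chronic concentration.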